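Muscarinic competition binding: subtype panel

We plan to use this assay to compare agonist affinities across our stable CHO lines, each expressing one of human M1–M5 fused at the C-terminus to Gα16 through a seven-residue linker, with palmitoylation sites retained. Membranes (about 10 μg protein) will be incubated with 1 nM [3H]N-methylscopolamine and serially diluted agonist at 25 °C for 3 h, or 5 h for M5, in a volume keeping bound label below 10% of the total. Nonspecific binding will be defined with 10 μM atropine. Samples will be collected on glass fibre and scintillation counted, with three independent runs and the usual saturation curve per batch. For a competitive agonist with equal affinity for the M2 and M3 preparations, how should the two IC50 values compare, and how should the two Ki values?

An agonist's IC50 depends on both its own affinity and the radioligand it must displace. For simple competition at equilibrium, IC50 = Ki × (1 + L/Kd), where L is 1 nM and Kd is the N-methylscopolamine dissociation constant for that preparation. Rough values are 0.3 to 0.5 nM at M2 and 0.1 to 0.2 nM at M3, so the correction is substantial and differs between them.

The fusion could conceivably distort the pocket and change these values. However, Gα16 is attached to the cytoplasmic tail, across the membrane from the binding site, and antagonist affinity is usually little affected by such attachments. A shift of twofold or so could alter the IC50 ratio, but the saturation curve measures Kd on the actual fusion preparation, so it would not bias Ki.

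Depletion and incomplete equilibration also look small. At roughly 1 to 5 pmol/mg, 10 μg of membrane holds 10 to 50 fmol of receptor, against 1,000 fmol of label in 1 ml, consistent with the stated limit. The radioligand leaves M2 with a half-time of minutes and M3 with one of a few tens of minutes, so three hours should bring both close to equilibrium. The slowest subtype, M5, already has extra time.

The two Ki values should therefore agree within error, while the IC50 should be higher for the preparation that binds the radioligand more tightly, most likely M3. The ratio of the M3 to the M2 IC50 is (1 + L/Kd at M3) divided by (1 + L/Kd at M2). With illustrative Kd values of 0.15 nM and 0.4 nM, the IC50 would be about 7.7 times Ki at M3 and 3.5 times Ki at M2, roughly a twofold difference. Converting each IC50 with its own batch's Kd gives a valid comparison, and the assay can proceed as planned.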